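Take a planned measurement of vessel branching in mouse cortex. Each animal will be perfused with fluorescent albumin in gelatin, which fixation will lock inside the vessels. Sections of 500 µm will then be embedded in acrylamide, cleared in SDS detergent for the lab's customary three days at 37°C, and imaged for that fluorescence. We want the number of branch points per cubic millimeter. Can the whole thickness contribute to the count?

Signal at any depth equals the label present times the fraction detected. For antibodies added after clearing, the first factor depends on delivery and binding. Thus, in such cortex, 18-hour staining for the vessel protein Glut1 is shallower after three SDS days than two, although labs differ and antibody users should compare times locally.

Here, the bloodstream's own routes distribute the label before clearing. Nothing must diffuse in or bind afterward, so neither step can limit it. Keep three days, count branch points throughout, and divide by the imaged volume.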